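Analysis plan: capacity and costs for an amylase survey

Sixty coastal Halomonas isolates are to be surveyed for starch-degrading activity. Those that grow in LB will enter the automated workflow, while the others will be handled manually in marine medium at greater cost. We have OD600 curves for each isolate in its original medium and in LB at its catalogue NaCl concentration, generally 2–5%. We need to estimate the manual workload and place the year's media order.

Costing will wait until LB compatibility has been reassessed. The existing curves would inflate the manual group, because a salt level that suits Halomonas in marine medium is often too low in LB. Around three quarters of the low-salt negatives may need only extra NaCl.

1. All isolates will be tested in 10 g/L tryptone and 5 g/L yeast extract with 80 g/L total NaCl as the standard recipe, and 20 g/L as the alternative. No supplements will be added.
2. Precultures will use the test recipe, have an original-medium viability control, and be given 14 days from frozen stock.
3. Replicate cultures will be followed from OD600 0.05 to a plateau against recipe-specific blanks. Allocation will consider both exponential rate and maximum density, and will be checked by a further passage.
4. The manual group will comprise viable isolates that fail at the catalogue level, 2% and 8%.

Manual cost will equal the size of that group multiplied by the cost per isolate, and orders will follow the confirmed allocations. Scheduling will use the new curves, since growth in LB may be slower than in marine medium.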